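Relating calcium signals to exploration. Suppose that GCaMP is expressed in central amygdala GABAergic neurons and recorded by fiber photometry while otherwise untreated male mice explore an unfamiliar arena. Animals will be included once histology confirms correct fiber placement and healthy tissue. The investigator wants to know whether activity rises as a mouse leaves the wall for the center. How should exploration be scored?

Conventional tracking is appropriate. Exploration scores can mislead after bilateral diphtheria toxin A ablation of these neurons, which makes male mice epileptic, so that a pause in a new arena may be a seizure or its aftermath. In this preparation the cells are only observed. They are neither killed nor silenced, and the histological criterion excludes damaged tissue. Define the wall and center zones in advance, extract speed and zone crossings, and synchronize them with the corrected fluorescence. The investigator should treat pauses as ordinary behavior and average the signal around center entries.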